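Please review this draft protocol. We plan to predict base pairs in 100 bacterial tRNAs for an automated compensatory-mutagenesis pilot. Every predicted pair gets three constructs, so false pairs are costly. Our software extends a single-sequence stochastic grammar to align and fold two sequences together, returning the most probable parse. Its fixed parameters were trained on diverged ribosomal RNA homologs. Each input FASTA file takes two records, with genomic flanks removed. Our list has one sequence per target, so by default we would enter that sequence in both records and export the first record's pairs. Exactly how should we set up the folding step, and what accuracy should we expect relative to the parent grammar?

A two-sequence grammar gains its advantage from substitutions that preserve pairing. A duplicated sequence supplies none, so it adds no evidence to what the parent grammar sees. The question is whether it nevertheless gives the parent's answer.

In general it will not. The parent scores individual bases and pairs, whereas the extension scores aligned columns using probabilities learned from diverged homologs. Duplication makes every column perfectly conserved, and the model treats that as an observation. Stems and loops are then weighted partly by how often each stayed identical in the training RNA, while stems never collect the reward for compensatory changes. The balance between emissions and structural transitions shifts too. The most probable parse can therefore change, with no reason to improve, and the trivial alignment does not repair the scoring.

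Training on rRNA is a smaller concern, because pairing rules carry over to tRNA, and removing flanks already prevents spurious pairs with neighbouring sequence. A real partner introduces some risk of misalignment or structural difference, but bacterial tRNAs of the same isoacceptor family are plentiful and share a conserved fold.

Put the target first and a trimmed homolog from another bacterium second, with the same anticodon and a similar variable arm. Match the training divergence if you know it. Otherwise, 70–85% identity is my working guess. Since each false pair wastes three constructs, export only target pairs that also fit the standard cloverleaf, as assigned by a tRNA covariance model. Where no suitable partner exists, use the parent grammar with the same filter.

With real homologs I would expect better average accuracy than the parent, though these facts do not support a percentage. With duplicates you should expect no gain and a real risk of doing worse, so do not use that default.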